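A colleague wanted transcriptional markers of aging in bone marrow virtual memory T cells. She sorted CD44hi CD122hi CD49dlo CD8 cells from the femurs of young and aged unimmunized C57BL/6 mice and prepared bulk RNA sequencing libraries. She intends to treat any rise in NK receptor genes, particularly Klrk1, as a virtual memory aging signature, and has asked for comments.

These libraries describe a potential mixture. The gate admits Ly49+ regulatory cells, which upregulate Klrk1 with age. Unlike virtual memory cells, they peak in midlife and appear T-bet independent, so their contribution differs across ages and genotypes.

She should repeat the sort with anti-Ly49 clone 14B11, count and sequence both fractions separately, and confirm Helios enrichment in a fixed Ly49+ aliquot. Only changes in Ly49− cells belong in her signature. Because the evidence is splenic and inconsistent between laboratories, she should first check the Ly49+ share in marrow at both ages.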